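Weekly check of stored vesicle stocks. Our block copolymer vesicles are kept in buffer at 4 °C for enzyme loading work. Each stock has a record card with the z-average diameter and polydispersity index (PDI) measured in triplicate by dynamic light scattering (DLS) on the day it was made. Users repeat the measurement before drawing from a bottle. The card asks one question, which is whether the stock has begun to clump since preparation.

The usual approach is to read the z-average and PDI directly, which misleads when a low PDI is taken as proof of uniform vesicles or used to rank similar batches. The signal favors large objects, so those claims need electron microscopy and X-ray scattering. This check asks only whether one stock has clumped. Sensitivity to large objects helps here, so use DLS as usual.

1. Invert the bottle gently before sampling, because settled clumps would otherwise be missed.
2. Dilute to the original measurement concentration with filtered buffer to keep dust out. Leave the sample itself unfiltered, since filtering removes aggregates.
3. Equilibrate at the original measurement temperature and use the same settings, so that the readings are comparable.
4. Take three readings to see how much they scatter.
5. Compare them with the card. If either value has risen well beyond that scatter, repeat with a fresh aliquot to exclude dust, and set the stock aside if the rise persists.
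6. Otherwise, record both values with "no aggregation detected" and use the stock.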